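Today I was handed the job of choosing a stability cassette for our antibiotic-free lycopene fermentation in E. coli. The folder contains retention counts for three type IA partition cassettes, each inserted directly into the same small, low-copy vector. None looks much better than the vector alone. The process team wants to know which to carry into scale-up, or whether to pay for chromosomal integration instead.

Most people would rank these counts and recommend integration. But ParB can spread from parS and silence backbone genes, so I could be rejecting good cassettes. Before choosing, I will bracket each with lac operators and add lacIq to the backbone, letting bound LacI fence ParB in. Operators alone can leave a working cassette looking useless. I will keep vector genes outside the fence, omit inducers and rank retention against the matched lacIq empty vector. This fix has had little testing, so I will also run versions lacking lacIq to see whether it matters here.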